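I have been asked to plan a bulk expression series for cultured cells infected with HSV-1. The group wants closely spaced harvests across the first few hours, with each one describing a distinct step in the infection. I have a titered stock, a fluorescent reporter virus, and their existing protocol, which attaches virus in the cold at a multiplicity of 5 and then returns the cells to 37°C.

I will warm the cells rapidly to 39°C and keep them there, because that does the most to bring their expression onsets together. The existing protocol lines up entry, yet cells can still start hours apart. Much of that scatter seems to develop after the genome reaches the nucleus, so a stricter entry window would gain me little.

I will also increase the multiplicity to around 20. Coverage is already nearly complete, but extra virus draws the typical cell closer to the earliest ones.

At the bench, that means an hour of binding at 4°C with rocking every 15 minutes, one cold PBS wash, and the temperature jump as time zero. Plates must stay warm during harvests, and each harvest needs a mock heated for just as long. Serum starvation is unlikely to add anything.

The support is mainly a heat-responsive reporter in Vero cells, and it is weak for late infection. I will therefore image onset at both temperatures in our cells and confirm with a native gene. If the question demands normal temperature, we must accept blurrier stages.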